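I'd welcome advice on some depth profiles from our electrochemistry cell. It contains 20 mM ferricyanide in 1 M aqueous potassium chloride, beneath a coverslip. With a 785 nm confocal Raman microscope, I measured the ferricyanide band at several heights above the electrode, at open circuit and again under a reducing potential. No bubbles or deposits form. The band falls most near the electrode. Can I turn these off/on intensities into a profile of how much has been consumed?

Yes, use the intensities as they stand. At each height, subtract the baseline and calculate the fraction depleted as 1 − S_on/S_off, taking errors from repeat cycles.

Such ratios mislead in liquid crystal cells, where switching changes the refractive index enough to disturb the focus differently at each depth. That calls for normalisation to a polarisation-insensitive band. Your sample is a dilute solute in isotropic salt water, whose index barely changes on reduction. The focus stays put, fixed depth losses cancel, and the profile reflects concentration.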